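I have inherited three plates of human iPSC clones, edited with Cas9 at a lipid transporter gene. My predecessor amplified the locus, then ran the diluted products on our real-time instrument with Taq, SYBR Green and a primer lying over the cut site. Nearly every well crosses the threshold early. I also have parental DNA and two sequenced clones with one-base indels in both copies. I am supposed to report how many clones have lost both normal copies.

The recipe lists 1.5 mM MgCl₂, where Taq can prime across small indels, so these curves may include knockouts. Fluorescence detection doesn't change that. I'll run parental and sequenced mutant templates through an annealing gradient including Tm +4 °C. Labs disagree about whether heat is enough, so I'll also titrate magnesium, sampling closely around 0.8–1.0 mM with dNTPs fixed. That narrow range can silence indels through 40–45 cycles while detecting roughly 1% wild type. I'll rescore the plates once parental DNA amplifies in triplicate and both mutants stay flat.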